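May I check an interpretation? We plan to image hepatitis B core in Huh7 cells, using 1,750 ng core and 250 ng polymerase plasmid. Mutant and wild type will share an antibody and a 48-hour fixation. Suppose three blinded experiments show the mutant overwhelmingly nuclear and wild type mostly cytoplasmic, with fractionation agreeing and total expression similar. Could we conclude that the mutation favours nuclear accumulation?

Whenever a protein comes from an added plasmid, I ask whether its abundance could conceal normal behaviour. Overexpressed TRPM6/TRPM7 ion channels, for example, reportedly resist the magnesium-ATP that inhibits native ones, for unresolved reasons.

With core, the danger is that plentiful polymerase holds it in the cytoplasm and hides a nuclear phenotype, probably a subtle one most readily. That concern arises chiefly with generous mixtures such as 1:3 or 1:1. Yours is 1:7, already below the recommended starting ceiling of 1:5, and strong phenotypes remain visible with helper at such doses.

Wild type can be nuclear early or at low expression, but your matched comparison covers that. So yes, keep the design, and report that the mutation increases nuclear accumulation under those conditions.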